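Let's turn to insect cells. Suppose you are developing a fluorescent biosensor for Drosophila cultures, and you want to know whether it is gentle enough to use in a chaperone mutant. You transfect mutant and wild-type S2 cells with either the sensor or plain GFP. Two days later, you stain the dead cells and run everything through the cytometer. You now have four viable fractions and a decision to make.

You will be tempted to divide sensor by GFP. But a chaperone mutant may struggle with any abundant protein, GFP included. If both constructs halved its survival, that ratio would be one, and you would call the sensor harmless.

So give extra wells of each line the reagent without DNA. Divide the sensor's viability by that line's reagent-only viability, and do likewise for GFP. If GFP stays near one in both lines, your original ratio is fine. Otherwise, report both reagent-normalised values. We cannot assume which mutants behave this way, so test yours.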